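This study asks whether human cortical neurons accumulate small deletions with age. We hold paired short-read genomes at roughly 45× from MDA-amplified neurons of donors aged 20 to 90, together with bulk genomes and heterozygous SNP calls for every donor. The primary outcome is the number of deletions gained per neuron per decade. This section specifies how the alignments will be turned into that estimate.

We will allow one reference-looking read on the haplotype carrying a deletion, while allowing no deletion reads on its homolog, at every linked SNP. Real junction reads are sometimes mismapped or mis-clipped, so insisting on unanimity would forfeit roughly 30% of true events and flatten the age slope.

Candidates will need two supporting reads and informative bulk coverage showing no deletion. We will remove those with over 40% inverted supporting pairs, or with internal heterozygous SNPs averaging over 10% minor allele fraction.

To account for the extra artifacts admitted, we will compute T(c) for each neuron: candidates with c supporting reads per genomic position with c phaseable reads. We will fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)) and no parameter is negative. Reported calls must reach the smallest threshold whose upper tail gives ΣE/ΣT < 0.1. Failed or non-decaying fits will exclude the neuron.

The age regression, grouped by donor, will use k1 scaled to the genome, because only about a quarter of positions can be phased.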